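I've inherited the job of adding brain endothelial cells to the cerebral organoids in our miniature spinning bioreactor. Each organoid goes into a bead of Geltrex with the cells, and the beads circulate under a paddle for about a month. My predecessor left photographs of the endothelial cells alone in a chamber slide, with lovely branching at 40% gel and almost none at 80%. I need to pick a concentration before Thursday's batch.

What does the bead actually have to do? It must withstand stirring and hand the cells over as it degrades. They then build networks on the organoid, which those photographs cannot show. Even 60% droplets break easily with handling and shaking, so I'll begin at 80%, mixing 20 µL of gel with 50,000 cells in 5 µL. That figure comes from shakers, so I'll try neighboring concentrations in our reactor too, counting intact beads and staining organoids for CD31. I'll go softer only if networks are inadequate and softer beads survive.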